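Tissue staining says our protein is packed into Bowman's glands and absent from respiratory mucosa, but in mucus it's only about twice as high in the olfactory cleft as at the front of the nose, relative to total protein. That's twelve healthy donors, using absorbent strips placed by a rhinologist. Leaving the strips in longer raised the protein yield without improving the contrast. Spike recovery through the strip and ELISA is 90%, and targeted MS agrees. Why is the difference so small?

Most likely even well-placed strips collect largely respiratory mucus, because olfactory mucosa is patchy and deep in the cleft. Your recovery and MS results argue against an assay problem.

Try head-down lavage, which lets saline pool there. With the donor kneeling, forehead on the floor, instill 1 mL of 37 °C saline into one nostril, wait one minute, and collect as they stand. The gain is uncertain for your protein, so compare with a strip in the opposite nostril, judging by target per total protein relative to anterior mucus.

If contrast stays low:

- Mucus moves and mixes. Rinse and sample both sites immediately and about 15 minutes later. Fresh secretion should show sharper contrast.
- Try smaller strips, shielded during insertion.
- Anterior glands or tears could be a second source. Assay tears and stain gland-rich anterior tissue.
- Higher total protein in the cleft could flatten the ratio. Compare concentrations per mucus volume and check albumin.

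If twofold persists, report cleft enrichment and let the staining establish the source.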